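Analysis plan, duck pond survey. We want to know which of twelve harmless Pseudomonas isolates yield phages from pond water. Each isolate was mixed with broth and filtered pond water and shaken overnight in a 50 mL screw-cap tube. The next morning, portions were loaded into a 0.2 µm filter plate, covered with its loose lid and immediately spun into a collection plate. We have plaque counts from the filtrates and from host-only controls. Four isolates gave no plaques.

Calculate titres as usual, dividing plaques by the product of plated volume in mL and dilution fraction.

A loose lid matters when cultures incubate in membrane-bottom wells resting on a sample. Those wells can lose liquid and yield less phage, so they need adhesive PCR film. Our cultures grew in capped tubes and entered the filter plate only for the spin, so that loss cannot explain the negatives.

Confirm that the host-only controls are clear, include all twelve isolates, and report the four as having no phage detected under these conditions.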